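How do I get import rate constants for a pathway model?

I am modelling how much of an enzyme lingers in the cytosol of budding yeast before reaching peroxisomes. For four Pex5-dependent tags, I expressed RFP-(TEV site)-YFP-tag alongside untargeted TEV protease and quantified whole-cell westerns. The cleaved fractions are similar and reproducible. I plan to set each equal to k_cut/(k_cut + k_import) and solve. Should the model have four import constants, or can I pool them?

Measure where the RFP ends up before you fit or pool anything. Your equation assumes that imported reporter is safe from cutting. Peroxisomes accept folded proteins with their binding partners, so TEV probably enters on the reporter and cleaves it inside. Tags that differ roughly tenfold in import before cleavage can then give matching bands.

Location preserves the order of events. RFP cut from its tag in the cytosol stays there, while RFP released after import remains peroxisomal.

1. Keep reporter expression constant and vary protease over about a hundredfold range, with a protease-free strain as well.
2. Take confocal images. Check that YFP is punctate throughout and that RFP is punctate without protease.
3. Choose one protease level for all four tags at which both cytosolic and punctate RFP are measurable.
4. Outline peroxisomes using YFP. Subtract background, then divide mean peroxisomal RFP brightness by mean cytosolic RFP brightness to get B.
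5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. A literature estimate is 0.0085. Higher f means faster import.

Carry generous uncertainty into your model, because peroxisomes are near the resolution limit and v depends on growth conditions.

Protease entry is an inference that has not been shown directly, so check the ranking independently. Put each tag on VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. Less pigment means better sequestration. Then confirm with the enzyme you are modelling, since the residues preceding the signal affect import.

Adding lysis controls or a pex5Δ lane would not rescue the westerns, because neither excludes cutting inside peroxisomes. Pool the constants only if the tags also agree by imaging.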